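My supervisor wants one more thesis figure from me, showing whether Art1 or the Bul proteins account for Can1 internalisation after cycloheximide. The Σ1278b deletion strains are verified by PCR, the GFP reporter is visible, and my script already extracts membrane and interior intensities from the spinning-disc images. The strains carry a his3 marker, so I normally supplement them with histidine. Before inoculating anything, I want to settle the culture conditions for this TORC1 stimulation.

The standard low-TORC1 start on proline fails here, because cycloheximide then internalises Can1 regardless of Art1 and Bul1/2. That finding is thinly supported, so I'll check it with a spare triple-knockout culture.

For the figure, ammonium will be my only nitrogen source. TORC1 can still climb, and internalisation should depend on the Buls. I must restore HIS3 and drop the histidine, also avoiding lysine and arginine, or Art1 might look responsible. Any adaptor test starting from proline gets ammonium as its stimulus, in ypt6Δ cells so that Can1 stays inside.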